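A barrier between a procedure and its target can distort the result without any visible failure.

When large protein complexes are purified from bacteria, a wall-digesting enzyme added to intact cells probably misses poorly exposed wall. The remnants seem to drag contaminants into the product. Digesting after the cells are broken can give cleaner material.

Likewise, antibiotics can seem inactive against bacteria inside catheter tubes implanted in rodents, probably because plugs of tissue exclude the drug. Tubes split lengthwise give a fairer test. Both remedies expose what was hidden.

**Exercise**

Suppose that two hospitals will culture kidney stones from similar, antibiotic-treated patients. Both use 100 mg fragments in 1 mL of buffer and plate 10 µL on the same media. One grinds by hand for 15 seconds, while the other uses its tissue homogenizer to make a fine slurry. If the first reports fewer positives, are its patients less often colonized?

**Solution**

The samples are opened to different degrees, and less opening tends to mean less detection. Coarse fragments match the unexposed wall and the plugged tube, probably retaining organisms that a slurry would release. The first hospital could therefore appear to have less colonization with identical patients.

The conclusion does not follow. One colony corresponds to 100 CFU/mL, and positive stones can yield little more, so processing alone can change their classification. A single short bead-beating cycle appears to release more organisms than it kills. Both hospitals should use metal beads for 15 seconds at about 8,000 rpm, confirm that this produces a slurry, and identify even sparse growth at 48–72 hours before comparing rates.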